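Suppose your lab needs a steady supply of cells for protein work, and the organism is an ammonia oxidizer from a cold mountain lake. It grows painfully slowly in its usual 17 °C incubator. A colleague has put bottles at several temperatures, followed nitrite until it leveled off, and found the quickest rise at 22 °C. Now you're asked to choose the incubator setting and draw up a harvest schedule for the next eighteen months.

First, find out whether that speed survives at least three passages. Run triplicates at 22 degrees, at a couple of degrees either side, and at 17 as your control. Always transfer the same fraction at the same nitrite level.

Why so many? A passage gives you about log2(1/f) doublings, where f is the inoculum fraction. Transfer a fifth, and that's only 2.3 doublings. An organism like this can look excellent for that long, slow down in round two, and slow again in round three. Your harvests would slip further behind every time. Accumulating heat damage might explain it, though that's untested, and we don't know how many strains behave this way.

So check yours. Plot the natural log of nitrite against time, take the slope of the straight part, and follow that slope across passages. If it keeps sinking relative to the control, or final nitrite does, drop that setting. If you can't tell, transfer again. Schedule your harvests from the fastest setting that holds steady. And if anyone also wants cells grown near freezing, tell them to allow a year.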